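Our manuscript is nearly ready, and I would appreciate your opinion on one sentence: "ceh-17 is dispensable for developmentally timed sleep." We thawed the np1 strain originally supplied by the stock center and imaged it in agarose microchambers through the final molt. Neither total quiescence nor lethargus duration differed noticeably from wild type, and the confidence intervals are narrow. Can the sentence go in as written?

For now, write "the tested strain showed similar total quiescence." That stock contains fln-2(ot611), and either this allele or another background change hides a sleep deficit that surfaces after outcrossing. Narrow intervals cannot exclude such bias.

Before submitting, genotype fln-2 in mutants, controls and crossing males. Backcross to verified wild type, select np1 animals lacking ot611, and image them beside the stock and wild type. Then compare, allowing for repeated bouts per animal, how sleep duration rises with preceding motion duration. Expect that relationship to be impaired in both mutant lines.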